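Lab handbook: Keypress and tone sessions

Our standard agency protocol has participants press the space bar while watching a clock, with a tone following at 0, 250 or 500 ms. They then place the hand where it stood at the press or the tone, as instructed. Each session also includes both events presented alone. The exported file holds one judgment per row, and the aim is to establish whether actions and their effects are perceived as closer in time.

1. Keep individual trials, referenced to the press. Means cannot distinguish binding from wrong-event answers, which at 2% and 500 ms produce about 10 ms of attraction per event.
2. Fix personal normal densities, fPress and fTone, from the baselines, adding the delay for tones. These represent unchanged perception.
3. Fit (1 − p)fPress + p·fTone to press judgments and its mirror image to tone judgments, so that one p captures the mix-ups.
4. Compare each person's AIC for this mixture, the null (p = 0) and causal-inference models of perceptual integration. Do this before claiming binding, because mix-ups also yield reliable shifts that grow with delay.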